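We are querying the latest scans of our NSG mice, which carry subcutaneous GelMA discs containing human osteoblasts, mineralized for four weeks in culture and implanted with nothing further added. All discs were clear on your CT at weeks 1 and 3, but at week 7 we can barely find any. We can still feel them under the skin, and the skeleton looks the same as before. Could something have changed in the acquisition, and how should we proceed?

The discs have most likely lost mineral. Without an osteoinductive factor such as BMP-2, mineral deposited in culture can stay visible under the skin for about three weeks, then resorb by about week 5 or soon after. It is often sparse and poorly crystalline, with little to sustain it once the osteogenic medium is withdrawn. An unchanged skeleton argues against a major acquisition fault, and being palpable suggests that the gel remains. Demineralized GelMA looks much like soft tissue on CT.

A smaller technical change could still hide faint discs while sparing dense bone, so we would check in this order:

- We should compare voltage, filter, exposure, voxel size, reconstruction and calibration across the three sessions. If processing differed, reconstructing the raw data identically may restore the discs.
- The week 7 images should be viewed without a threshold, in a soft tissue window. Measuring mean attenuation in disc, muscle and cortical bone at every time point will separate the causes. A fall confined to the discs indicates mineral loss, and it may already be visible at week 3.
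- If doubt remains, we can rescan one or two mice with the original settings, a hydroxyapatite phantom and a skin marker beside each disc.

For confirmation, explant two or three discs for high-resolution micro-CT, then stain undecalcified sections with von Kossa, ideally alongside a disc that was never implanted. Avoid acidic fixatives and prolonged aqueous storage, which can strip the remaining mineral. TRAP staining will show whether osteoclast-like cells are involved, and human-specific lamin A/C will show whether your cells survived.

If the mineral has gone, further waiting is unlikely to restore it. Keep the remaining mice only if surviving human cells or matrix still serve your question, and report the decline as a result.

For the next cohort, either scan at weeks 1, 2 and 3 and finish by week 3, or add BMP-2 at implantation if the mineral must last. Pilot about 2 to 5 µg per disc, with channels or macropores to admit vessels, bearing in mind that some of the new bone may be mouse. If you only need a lasting CT signal, incorporate hydroxyapatite particles and include cell-free controls. The timing of the loss is uncertain and may vary with donor, gel and mineral load, so scan a few mice weekly through week 5 with a fixed threshold and the phantom before fixing the endpoint.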